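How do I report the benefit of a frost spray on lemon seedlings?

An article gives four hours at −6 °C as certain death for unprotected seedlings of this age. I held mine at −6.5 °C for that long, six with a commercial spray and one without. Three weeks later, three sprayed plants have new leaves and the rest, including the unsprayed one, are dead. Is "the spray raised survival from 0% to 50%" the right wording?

No, because the 0% has not been established. Give the counts and say that the test could not determine whether the spray helps. Fisher's exact test puts your one-sided p-value at about 0.57.

Imagine the bottle held water and every seedling had even odds. Three survivors out of six would be the likeliest outcome, and the unsprayed plant would die half the time. That is possible even a little below a published lethal temperature, since "certain death" may describe just one plant. Check the article's untreated count, n, and calculate 1 − 0.05^(1/n), the 95% upper limit on survival. Even three deaths out of three allow 63%.

Nobody can give you the true rate for your freezer without more unsprayed plants. Rerun with equal, randomly assigned groups chilled together, and expect some controls to pull through. You need about 26 in each to distinguish 90% from 50%. Six in each is the bare minimum, useful only for an enormous benefit. Plan to score internal stem browning in both groups too, as fresh leaves do not rule out injury.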